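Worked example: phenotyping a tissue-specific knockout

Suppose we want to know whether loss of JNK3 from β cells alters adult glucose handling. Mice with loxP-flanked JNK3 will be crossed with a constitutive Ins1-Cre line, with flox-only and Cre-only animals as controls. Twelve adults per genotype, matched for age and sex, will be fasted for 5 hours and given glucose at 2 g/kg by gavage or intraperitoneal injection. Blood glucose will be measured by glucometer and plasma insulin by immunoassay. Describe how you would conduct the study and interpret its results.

Let's start with what a glucose tolerance test assumes. Dosing by weight works for otherwise healthy adults of similar build, because a fatter mouse receives more glucose relative to its lean tissue. JNK3 is abundant in brain, so stray neuronal deletion could alter feeding and break that assumption. However, Ins1-driven Cre is generally well restricted to β cells, making a large difference unlikely. We can confirm this with body weights and recombination in islets versus hypothalamus. Effects of Cre or the loxP sites themselves are covered by our two controls.

We should also consider that deletion begins before birth, so an adult defect might reflect how the β cells developed. Cre appears only once insulin expression starts, sparing early pancreas formation, although later growth or maturation could be affected. Even then, the answer to our question would stand, because loss of JNK3 would have altered adult glucose handling. We would need inducible deletion only to make the further claim of an ongoing adult requirement.

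So we proceed as planned, using a common genetic background and littermates where possible. We fast for five hours at a consistent time, measure glucose at 0, 15, 30, 60, 90 and 120 minutes, and collect plasma for insulin at 0, 15 and 30 minutes, leaving about a week between routes. A knockout effect must differ from both controls. Higher glucose with lower or inappropriately unchanged insulin indicates inadequate β cell output, which we would follow with islet secretion and β cell mass measurements. A defect mainly after gavage suggests impaired incretin amplification, while one by both routes suggests a general secretory or mass deficit. Higher glucose with higher insulin calls for an insulin tolerance test. Better tolerance with more insulin suggests that JNK3 restrains output, and matching curves mean that it is largely dispensable under these conditions.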